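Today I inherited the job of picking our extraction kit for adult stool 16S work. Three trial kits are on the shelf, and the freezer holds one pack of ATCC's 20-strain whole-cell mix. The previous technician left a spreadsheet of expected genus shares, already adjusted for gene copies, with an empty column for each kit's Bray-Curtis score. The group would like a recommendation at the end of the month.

I must order a second whole-cell mock from another supplier and extract both in duplicate with every kit. With just one, I cannot separate kit error from product behaviour. ATCC's mix can show Bacillus at around five times its target even when extraction is otherwise good, though that rests on little evidence and I should check our lot by qPCR.

A kit that alone fails both mocks is suspect. If all three badly skew one mock alike while recovering the other within about threefold, the skewed mock goes in my report but stays out of my ranking.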